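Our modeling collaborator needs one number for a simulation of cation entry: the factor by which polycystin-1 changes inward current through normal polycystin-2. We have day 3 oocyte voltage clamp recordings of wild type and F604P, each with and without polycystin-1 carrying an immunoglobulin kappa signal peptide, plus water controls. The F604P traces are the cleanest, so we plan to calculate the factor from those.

Every recording sums channel current and background, B. At a fixed negative voltage, the desired factor is therefore

R = (I_both − B)/(I_PC2 − B).

Using F604P assumes that the mutation multiplies numerator and denominator equally. It does not. This polycystin-1 construct gives R of roughly two for wild type but below one for F604P, so the simulation would turn enhancement into inhibition.

The early wild-type files also fail, because their denominator is indistinguishable from zero. Even 90 ng of mRNA leaves it there on days 3–5, whereas seven days can make it measurable.

Thus, inject 90 ng of wild type with and without polycystin-1, and record on day 7 in buffered 100 mM NaCl with no calcium added. Step from −50 to −100 mV for 400 ms and use the final current, taking B from equally aged water controls. These conditions have only one laboratory behind them, so validate the denominator by suppressing it with D643K mRNA at 1:1. Send R labeled as an overexpression estimate that may not hold in cilia.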